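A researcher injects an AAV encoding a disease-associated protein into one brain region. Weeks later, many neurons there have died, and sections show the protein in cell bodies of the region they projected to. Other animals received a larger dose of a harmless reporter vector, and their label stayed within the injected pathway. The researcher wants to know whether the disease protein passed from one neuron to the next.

A target cell can contain the protein because it imported it or because it acquired the gene. Counting each cell once, positive cells = cells with imported protein only + transduced cells.

Transduction can occur while axons are intact, or after vector carried to the terminals escapes as they die. The harmless reporter kills nothing, so it samples only the first route. Its result would be negative at the larger dose whether the second route explained none of the signal or all of it. It therefore cannot favor protein transfer, and released vector remains a leading explanation.

It follows that the control must include degeneration. Mix reporter vector with the toxic dose and compare it with reporter alone, holding total particles, capsid, promoter and survival time constant. Downstream reporter that depends on degeneration marks the spread as nonspecific. Test protein without reporter, despite damage and sensitive detection, supports transfer.

Reporter protein could leak too, which leaves the evidence for vector release indirect. Separate the two by seeking transgene RNA in situ and vector genomes in isolated target cells.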